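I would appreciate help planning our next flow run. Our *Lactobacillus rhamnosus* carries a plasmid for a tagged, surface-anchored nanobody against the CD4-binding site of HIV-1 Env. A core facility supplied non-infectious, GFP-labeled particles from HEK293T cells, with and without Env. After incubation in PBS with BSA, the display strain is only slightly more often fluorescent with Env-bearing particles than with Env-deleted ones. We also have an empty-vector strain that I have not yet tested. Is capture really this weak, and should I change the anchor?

Keep the anchor for now, because your negative control may be exaggerating background. Env-deleted particles retain HEK293T glycoproteins, which probably attach to bacterial lectins, and they can be stickier than particles carrying Env. Albumin cannot compete for sugar-binding sites, so the most useful change is to add a sugar that can.

1. Dissolve methyl-α-D-mannopyranoside at 9.7 mg/mL (50 mM) in PBS with 2% BSA. Controls get this buffer too.
2. Normalize the two particle stocks by p24.
3. Pair each stock with each strain, using 3 × 10⁷ washed bacteria per tube. On the first run, duplicate these four tubes without sugar.
4. Try 2.5–20 µL of concentrated particles at a fixed final volume. Keep the dose that best distinguishes capture from both the Env-deleted and empty-vector backgrounds.
5. Allow binding for 4–5 hours at 4°C, which is workable but has not been optimized.
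6. Wash, fix in 4% formaldehyde, and measure the percentage of GFP-positive bacteria. Two 1 mL washes in cold binding buffer are a sensible, though unvalidated, choice.

With sugar, expect Env-deleted binding to drop around fivefold, to a similar low level on both strains. Env-bearing binding to your display strain should stay about the same. The evidence is narrow and the mechanism is inferred, so let your paired tubes decide. If background remains, titrate the sugar and then consider another competitor.

Show all four percentages, and calculate capture from the Env-bearing tubes as display minus empty vector. You still need that strain because its signal can rise a little with sugar.

Stain the tag separately as well. Perhaps only a third of the cells will display the nanobody despite selection, which limits the positive fraction. Leave the sugar out if you later use a mannose-recognizing binder or want total capture including natural adhesion.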